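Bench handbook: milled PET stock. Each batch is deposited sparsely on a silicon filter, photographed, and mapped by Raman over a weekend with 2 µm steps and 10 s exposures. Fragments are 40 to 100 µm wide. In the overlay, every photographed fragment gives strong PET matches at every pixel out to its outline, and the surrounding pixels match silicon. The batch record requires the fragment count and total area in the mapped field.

1. Read the overlay first, because map performance varies between laboratories. Maps read low when short exposures leave faint rims or whole fragments unassigned. Here every fragment is assigned right to its boundary, so that loss is absent.
2. Cluster the spectra and count connected PET regions as usual, since each corresponds to one fragment.
3. Multiply the number of PET pixels by 4 µm², the area of one grid cell, to obtain total area.
4. Record both values as they stand, since separate optical sizing would trace the same outlines.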